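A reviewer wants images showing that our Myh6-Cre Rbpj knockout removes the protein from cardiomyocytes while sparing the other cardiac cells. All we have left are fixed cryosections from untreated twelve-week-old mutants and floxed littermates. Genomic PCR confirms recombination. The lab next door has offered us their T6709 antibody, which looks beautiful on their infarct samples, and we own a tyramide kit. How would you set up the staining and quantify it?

The natural first move is to borrow that antibody and turn up the tyramide until something appears. It is unlikely to answer the reviewer. T6709 reports Notch activation in tissue, which explains its performance on infarcts. Untreated adult myocardium contains RBPJ yet gives almost no signal with it, so both genotypes could look deleted even after amplification.

First, get a reagent that sees total RBPJ. Cell Signaling's rabbit monoclonal D10A4 is suitable and may be catalogued under RBPSUH.

Next, pilot both genotypes with and without heat retrieval. What is known about these clones comes largely from chromogenic heart staining, and reports from other groups are mixed, so your fluorescent cryosections need their own test. Put both antibodies on serial sections of a littermate heart and of a borrowed infarct to see whether the difference holds for you.

For each run, block with 5% BSA, then apply D10A4 and mouse anti-α-actinin overnight at 4°C. Use 1:300 as the starting RBPJ dilution, extending the series toward 1:2,000 for tyramide. Follow with an hour in secondaries at room temperature, choosing a peroxidase conjugate for any amplified channel. Counterstain with DAPI and wheat germ agglutinin to distinguish myocyte nuclei from interstitial nuclei pressed against them.

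Adopt whichever condition gives the widest gap between littermate and mutant cardiomyocyte nuclei. Littermates should show obvious nuclear labeling over a faint cytoplasm. In mutants, look for negative myocyte nuclei beside positive non-myocytes, since that image demonstrates both cell specificity and a working stain. Should the littermates come out empty, read the clone name on the tube before changing anything else.

Finally, count cardiomyocyte nuclei under identical imaging settings. Divide the mutant positive fraction by the littermate positive fraction and subtract the result from one. Report that value as the estimated protein loss.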